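Why would something that works appear to do nothing? A peptide that unhooks a sodium channel from its anchor leaves resting sensory neurons unaffected, yet lowers their sodium conductance once they are sensitized. Anchoring probably matters mainly when extra channels are being sent to the surface.

Likewise, a compound can boost a prostaglandin's induction of repair stem cells in freshly split gut organoids, but fail in settled ones. It probably prolongs a growth signal that splitting briefly switches on. Both assays need cells that are under demand.

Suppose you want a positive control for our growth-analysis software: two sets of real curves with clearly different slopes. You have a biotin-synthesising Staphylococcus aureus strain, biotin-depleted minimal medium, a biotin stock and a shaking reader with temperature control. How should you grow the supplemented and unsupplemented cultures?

Here too, the difference may depend on how hard the cells are pressed, and undemanding conditions could erase it. Biotin corresponds to the peptide or compound, and growth at the optimum to the quiet culture. Overlapping curves could leave you blaming sound software.

Which challenge works has to be learned by experiment. Biotin can give no advantage at 37°C, yet cut doubling time from roughly four hours to two and a half at 30°C. We suggest 30°C, with washed cells at OD600 0.0001, zero or 4 nM biotin, and about 40 hours of readings. Not every lab sees this benefit, so confirm the slopes by hand before using them as your standard.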